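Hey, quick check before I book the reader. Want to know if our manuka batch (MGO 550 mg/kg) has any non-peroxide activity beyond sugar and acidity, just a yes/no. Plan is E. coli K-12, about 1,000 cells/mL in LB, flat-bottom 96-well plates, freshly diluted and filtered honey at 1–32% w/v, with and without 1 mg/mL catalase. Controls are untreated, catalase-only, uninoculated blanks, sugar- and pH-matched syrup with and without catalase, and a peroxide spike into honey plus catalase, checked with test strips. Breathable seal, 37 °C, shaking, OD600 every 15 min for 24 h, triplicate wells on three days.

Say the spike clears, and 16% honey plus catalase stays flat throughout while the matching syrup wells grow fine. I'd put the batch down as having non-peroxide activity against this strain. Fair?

The claim is that something still stops growth once sugar, acidity and peroxide are accounted for, so let's see whether any of those could slip through. At 16% honey, the sugar imposes some osmotic stress, and LB is only weakly buffered. However, the syrup matches both sugar and pH, and in your scenario it supports good growth. The catalase-only and syrup-plus-catalase wells also show that the enzyme preparation is not itself inhibitory.

Residual peroxide is the next candidate. Diluting honey can activate glucose oxidase, and acidity or methylglyoxal could conceivably impair catalase. But the spike is tested in honey itself, so its clearance shows that the enzyme works in the relevant mixture. At 1 mg/mL we have a large excess, and manuka generally makes little peroxide, so a later build-up sufficient to prevent all growth seems unlikely.

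Could a flat trace mislead us? About 1,000 cells/mL gives roughly 200 cells in a 200 µL well, so accidentally uninoculated wells are implausible. That inoculum starts far below the reader's detection limit, but 24 hours allows ample time to become turbid, as the syrup wells demonstrate. Honey colour adds background without hiding a full growth curve, and evaporation should affect honey and syrup similarly. A small inoculum makes the assay sensitive, and optical density cannot distinguish killing from prolonged inhibition, but neither matters for a yes or no on activity.

We can also check plausibility. At 16% w/v, this batch supplies about 88 mg/L methylglyoxal, or roughly 1.2 mM, which could reasonably hold back a small E. coli population. The experiment does not prove that methylglyoxal is responsible, but you are not claiming that.

None of these risks survives the controls in a way that threatens your reading, so we can go ahead as planned. If the results look as you describe, I would be confident recording this batch as having non-peroxide activity against E. coli K-12 under these conditions, with little risk of a false positive.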